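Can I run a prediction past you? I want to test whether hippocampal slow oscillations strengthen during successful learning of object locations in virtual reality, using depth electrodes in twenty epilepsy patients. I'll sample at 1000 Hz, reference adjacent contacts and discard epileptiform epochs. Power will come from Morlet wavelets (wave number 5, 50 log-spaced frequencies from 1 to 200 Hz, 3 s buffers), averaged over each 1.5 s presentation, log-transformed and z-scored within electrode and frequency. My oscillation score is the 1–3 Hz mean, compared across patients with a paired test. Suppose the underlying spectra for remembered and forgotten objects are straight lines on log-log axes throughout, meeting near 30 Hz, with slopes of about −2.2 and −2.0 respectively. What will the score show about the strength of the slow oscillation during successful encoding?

Let's draw the two spectra first. We have two straight lines on log-log axes, crossing at 30 Hz, with the remembered line steeper. A sustained rhythm would appear as a bump above its line, and we have no bump in either condition.

Now, what does our method assume? Band power works as a measure of oscillation strength for signals like prominent scalp alpha or theta in a running rat, where a peak dominates the band. It relies on that peak being present and on the background contributing little to any change. A wavelet returns power for any signal with energy in its passband, rhythmic or not, and here the background is all we have.

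Let's see how much that matters. The remembered-to-forgotten power ratio is 30 divided by the frequency, raised to the power 0.2. That gives about 2.0 at 1 Hz and 1.6 at 3 Hz, or roughly 0.25 log units across our band. Above 30 Hz the sign reverses, with a ratio near 0.8 at 100 Hz. Logging and z-scoring within each frequency rescale this difference but keep it, because both conditions share the same normalisation. The buffers protect against edge effects, and the paired test only tells us whether the tilt is consistent across patients.

So we should expect a higher score for remembered objects, quite possibly a significant one, but it will tell us nothing about a slow oscillation strengthening. The entire difference comes from a steeper aperiodic spectrum, which is itself a memory effect worth reporting. To test for a rhythm, we should fit the background separately for each electrode and condition, then compare peaks above it, using long enough windows and frequencies below 1 Hz to bracket the band. With the spectra you describe, that residual difference should be about zero.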